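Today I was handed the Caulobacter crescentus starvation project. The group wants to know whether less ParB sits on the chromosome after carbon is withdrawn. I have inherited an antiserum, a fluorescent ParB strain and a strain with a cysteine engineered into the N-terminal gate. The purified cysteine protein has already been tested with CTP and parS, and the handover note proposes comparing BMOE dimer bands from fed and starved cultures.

I need to separate being closed from being bound. In B. subtilis, normal ParB gives hardly any gate cross-link in cells despite strong enrichment at parS, apparently because much of it is open. Hydrolysis mutants close off DNA too, so they offer no rescue. I cannot assume that Caulobacter behaves identically, but a changed band could reflect conformation alone.

I will therefore make ChIP-qPCR on native ParB my main assay. For both conditions, I will measure recovery relative to input at the parS cluster, its flanks and a distant locus. Removing parS entirely is unlikely to be tolerated here, so the distant locus and a nonimmune serum will have to define background.

For totals, I will use spike-in ChIP-seq and integrate background-subtracted signal across the full observed region, since starvation might alter spreading. I will report relative occupancy and check it against the fraction of fluorescence in foci.

If anyone wants the conformation as well, I will test the gate reporter separately, with a C-terminal cross-link as the chemistry control.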